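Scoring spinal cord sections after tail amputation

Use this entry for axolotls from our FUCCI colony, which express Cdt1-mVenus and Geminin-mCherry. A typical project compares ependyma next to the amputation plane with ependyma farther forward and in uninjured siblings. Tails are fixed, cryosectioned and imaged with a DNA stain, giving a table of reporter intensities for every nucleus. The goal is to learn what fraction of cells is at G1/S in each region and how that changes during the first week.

1. Verify the color order by following live cells through a complete cycle. This reporter can show both colors at G1/S and again from G2/M through mitosis, so treating every double-positive nucleus as G1/S overcounts that phase. Reports from other labs are mixed, and the pattern may not apply to your material.

2. Give EdU for a long interval that ends at fixation, starting with about 11 hours. This step matters most. Labeling must exceed G2 plus M, about 9 hours in spinal cord, but must end before labeled daughters reach G1/S. Short pulses fail because neither double-positive group is replicating appreciably.

3. Count mitoses first, using condensed chromatin. They can carry both colors and would otherwise enter the wrong class.

4. Sort the remaining nuclei into G0/G1 (mVenus only), S/G2 (mCherry only), transition (both) and unassigned (neither). Colorless ependymal nuclei should be rare, so investigate silencing or lost signal if they are frequent.

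5. Validate the labeling. Mitoses and most S/G2 nuclei should contain EdU, while G0/G1 nuclei should essentially lack it. Extend the interval if mitoses are negative, because it has not spanned G2. Reduce it if many G0/G1 nuclei are positive, because labeled daughters are accumulating.

6. Assign EdU-negative transition nuclei to G1/S, since they have not detectably begun replication. Assign EdU-positive ones to G2/M, since they replicated during labeling. Without valid labeling, record the class as "G1/S or G2/M."

7. Calculate G1/S fraction = transition fraction × EdU-negative share of transition nuclei. Do this separately for each region and day. A synchronized peak may be almost entirely G1/S, but the split in uninjured cord is poorly known.

8. Plot all classes over time, because one fraction shows neither proliferation rate nor synchrony. A passing peak that coincides with declining G0/G1 and comes before increases in S/G2 and mitosis supports synchronized entry into S phase.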